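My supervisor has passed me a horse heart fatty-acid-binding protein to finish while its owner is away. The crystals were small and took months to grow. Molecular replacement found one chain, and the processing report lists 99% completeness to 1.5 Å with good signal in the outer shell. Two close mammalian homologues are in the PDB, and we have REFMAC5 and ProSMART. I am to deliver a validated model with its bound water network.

Most people would start with ordinary restrained refinement, with riding hydrogens on and the weight set automatically. Is there any reason for me to depart from that?

There would be if the diffraction stopped short of 3 Å. In that regime, REFMAC5 usually returns an R free about half a point worse with riding hydrogens, despite the unchanged parameter count. I would then turn them off, pull the model towards a homologue in one run, and relax it under jelly-body restraints in the next.

But what counts is the resolution, however awkward the crystals were, and I have complete data to 1.5 Å. There are plenty of reflections to place the non-hydrogen atoms, and riding hydrogens are standard and useful here. Restraining to a relative could even blur real differences.

So the ordinary route stands. I will use MAKE HYDROGEN ALL and WEIGHT AUTO, alternate refinement with rebuilding, and add waters where the density and hydrogen bonding support them. R free and MolProbity will tell me when it is ready.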